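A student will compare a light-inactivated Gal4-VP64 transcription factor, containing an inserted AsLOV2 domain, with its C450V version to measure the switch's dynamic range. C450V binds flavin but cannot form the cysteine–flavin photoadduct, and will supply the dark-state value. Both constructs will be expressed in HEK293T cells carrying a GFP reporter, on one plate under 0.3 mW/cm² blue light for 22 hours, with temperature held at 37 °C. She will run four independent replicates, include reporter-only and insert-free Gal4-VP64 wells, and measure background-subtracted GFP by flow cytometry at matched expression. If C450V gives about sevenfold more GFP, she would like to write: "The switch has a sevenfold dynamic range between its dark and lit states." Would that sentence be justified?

The sentence compares one protein in darkness and in light, whereas the experiment compares two proteins in light. The two are equivalent only if illuminated C450V behaves like the unilluminated switch.

Temperature control deals with heating, matched expression with abundance, and reporter-only wells with background. Blue light can also bleach GFP or generate oxidants in the medium, but both constructs share that exposure, so these general effects should largely cancel.

That leaves C450V itself. The mutation prevents the adduct, but the retained flavin still absorbs blue light. Without the cysteine, excited flavin can be reduced to the neutral semiquinone by electron donors in the protein or cell. This protonates flavin N5, as adduct formation does, and can trigger the same conformational change, although some laboratories find a residual light response in C450V and others do not. Excited flavin can also generate reactive oxygen that damages the surrounding protein.

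The intensity is modest, but 0.3 mW/cm² for 22 hours delivers about 24 J/cm², and even inefficient photoreduction could matter if reoxidation is slow. Partial inactivation of C450V therefore cannot be excluded. Insert-free Gal4-VP64 would not reveal it, since it has no flavin, and replication would only reproduce the bias.

If C450V were partly switched off, sevenfold would understate the true range. The substitution could also shift dark activity in either direction, however, so the figure is not even a secure lower bound. Keeping C450V in darkness would test its light response but leave this second uncertainty unresolved.

The sentence would therefore not be justified, as the data would show only that C450V gives sevenfold more GFP than the switch under blue light. The student should add light-shielded wells of the unmutated switch, with shielded insert-free wells to correct for general light effects, and report that switch's own dark-to-lit ratio as the dynamic range.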